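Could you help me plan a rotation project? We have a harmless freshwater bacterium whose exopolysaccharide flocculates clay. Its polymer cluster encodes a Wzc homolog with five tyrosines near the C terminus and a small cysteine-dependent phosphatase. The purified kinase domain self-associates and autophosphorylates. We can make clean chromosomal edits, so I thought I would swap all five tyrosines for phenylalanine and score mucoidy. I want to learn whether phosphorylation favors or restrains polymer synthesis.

Save that mutant for later. An unphosphorylated tail can bind the adjacent subunit through a tyrosine hydroxyl. Either phosphate or phenylalanine can disrupt this contact, so your swap might copy the very state you meant to prevent. That explanation rests on related structures and isolated domains, and evidence for the reversal comes from one organism, so establish the direction in yours.

1. Locate the catalytic Walker A lysine by alignment and replace it with alanine, leaving the tail alone. Avoid deleting the gene, since export may require the protein even without its activity.

2. Delete the phosphatase in a second strain to increase phosphorylation. Changing its catalytic cysteine to serine is an alternative, although the phenotypes can differ.

3. Put both mutations in a third strain. It should behave like the inactive kinase if the phosphatase acts by reversing that kinase's work.

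4. Quantify polymer per unit biomass in all three and the parent, because mucoidy can conceal increases. A rise with the inactive kinase and a fall without the phosphatase indicate inhibition. The opposite pattern indicates stimulation. A fall in both may mean cycling is needed, but could also reflect lost protein or impaired nucleotide binding.

5. Blot for kinase abundance and phosphotyrosine. Unphosphorylated kinase may be scarce even when output climbs. Verify inactivation by comparing the double mutant with the phosphatase mutant, since active phosphatase can erase even the parent's signal.

6. Now use tail substitutions to map residues, accepting them as unphosphorylated mimics only where they agree with the inactive kinase.

7. If they disagree, measure oligomer masses by size-exclusion chromatography with light scattering. Include phosphatase-treated wild type, because recombinant kinase may arrive already phosphorylated. A tail variant that is small like phosphorylated protein, while inactive kinase forms larger assemblies, points to a broken contact.

When writing up, note that these strains cannot distinguish tail phosphorylation from phosphorylation of the kinase's other targets.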